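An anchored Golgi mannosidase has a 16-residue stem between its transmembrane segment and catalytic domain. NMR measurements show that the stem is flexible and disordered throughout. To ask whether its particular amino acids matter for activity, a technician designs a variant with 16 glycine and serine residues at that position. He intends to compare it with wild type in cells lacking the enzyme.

Question 1. When does keeping the residue count fail to preserve a stem's reach?

Answer. It fails when a compact structure, such as a helix, becomes a flexible chain. Maximum span then rises from about 1.5 to about 3.5 Å per residue. Such swaps call for several lengths, including one near half the original count.

Question 2. Does the technician need to revise his design for that reason?

Answer. He does not. His native stem is already disordered, so he is exchanging one flexible chain for another of similar reach. Sixteen residues is the appropriate control, and halving it would introduce a length difference.

Question 3. How should he run and read the comparison?

Answer. He should proceed as planned, measuring cellular product, lysate activity divided by enzyme abundance, and localization. Full rescue would show that activity does not require the native sequence in this setting. A reproducible loss would reasonably point to a contribution from the replaced residues, and localization would help him tell whether that contribution involves trafficking.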